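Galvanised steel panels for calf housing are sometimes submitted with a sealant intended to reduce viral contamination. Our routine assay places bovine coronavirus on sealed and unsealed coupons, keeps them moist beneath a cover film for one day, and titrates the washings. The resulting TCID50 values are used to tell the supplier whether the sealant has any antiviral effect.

Always include a time-matched plastic control, because an active sealant can look useless beside an active metal. Wet stainless-steel filter can deplete recoverable human coronavirus OC43 by roughly four to five log in a day. That may not carry over to these panels or this virus, so measure it.

1. Treat at least three empty sterile plastic dishes exactly like the coupons, so that only the surface differs.
2. Wash additional unsealed coupons immediately to establish the starting titre.
3. Separate the losses using mean log₁₀ titres per cm². Starting minus plastic is decay, plastic minus unsealed is metal activity, and unsealed minus sealed is the standard reduction.
4. Report plastic minus sealed as a nonstandard result for the whole panel, since exposed zinc may contribute.
5. Shorten the exposure if both plastic and unsealed titres collapse, because little measurable range remains.
6. If the metal is active, dry 75 µL on 2.5 cm coupons and plastic in a safety cabinet, about three hours, then titrate. Attribute reductions to the sealant only when unsealed metal stays near plastic, since drying may not eliminate its activity.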